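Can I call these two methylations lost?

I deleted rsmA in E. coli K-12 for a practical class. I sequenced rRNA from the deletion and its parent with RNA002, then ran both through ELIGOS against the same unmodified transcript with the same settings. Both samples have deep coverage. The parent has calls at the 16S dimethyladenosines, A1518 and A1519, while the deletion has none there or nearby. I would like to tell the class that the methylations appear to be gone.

Compare the error rates at those positions in the deletion, the parent and the transcript. If the deletion matches the transcript, go ahead and say that the data support loss. An intermediate rate would suggest partial modification, and a parental rate would suggest that the calls merely slipped past a cutoff.

A missing call misleads when the pipeline cannot see the site even while it is modified. That normally happens at the three m5C sites, m4Cm1402 and m6A1618 with RNA002 and ELIGOS. Your identically processed parent has the calls, however, and the deletion is well covered, so that problem does not arise. The ordinary reading is right, and it fits the known job of RsmA.

Present the error rates as semiquantitative, without converting them to a percentage of methylated ribosomes. For a formal claim, add the usual site-specific confirmation, ideally with a complemented strain. Laboratories have had mixed results over which sites appear, so check the parent's calls again whenever the class repeats the run.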